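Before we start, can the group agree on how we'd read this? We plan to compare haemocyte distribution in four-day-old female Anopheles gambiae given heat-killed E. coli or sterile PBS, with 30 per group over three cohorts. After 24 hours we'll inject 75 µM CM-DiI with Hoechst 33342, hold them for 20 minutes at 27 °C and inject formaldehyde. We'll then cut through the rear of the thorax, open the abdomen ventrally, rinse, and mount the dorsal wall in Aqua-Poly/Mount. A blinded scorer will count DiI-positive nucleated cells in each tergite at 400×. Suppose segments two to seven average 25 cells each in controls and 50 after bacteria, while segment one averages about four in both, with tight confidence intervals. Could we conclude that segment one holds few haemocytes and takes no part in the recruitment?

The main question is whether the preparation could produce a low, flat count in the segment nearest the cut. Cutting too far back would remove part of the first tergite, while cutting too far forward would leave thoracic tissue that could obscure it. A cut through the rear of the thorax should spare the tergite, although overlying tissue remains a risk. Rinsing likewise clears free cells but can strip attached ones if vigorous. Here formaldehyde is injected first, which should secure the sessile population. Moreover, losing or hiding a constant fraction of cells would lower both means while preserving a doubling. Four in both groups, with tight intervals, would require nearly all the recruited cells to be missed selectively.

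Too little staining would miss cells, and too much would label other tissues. Labelling of other tissues need not be uniform, so it matters whether the dye stays selective at the cut. CM-DiI is a lipophilic membrane dye, and the blade exposes a large mass of damaged flight muscle directly beside segment one. Bright background there could cover the very spot where recruited cells cluster while leaving a few outlying cells visible in both groups. A doubling in the distant segments would not exclude this.

That is only a possibility on the stated facts, since a brief exposure followed by fixation and rinsing might equally leave the muscle dark. It took experiment to find, on evidence that is still sparse, that torn flight muscle does take up CM-DiI and hides haemocytes in the first segment, so that more can be identified before dissection than afterwards.

The group could accept recruitment in segments two to seven, but could conclude neither that segment one holds few cells nor that it fails to respond. Its counts should be taken in both treatments through the dorsal cuticle of whole, chilled mosquitoes, before anything is cut. Viewing a few of the same animals again after dissection would expose any newly fluorescent fibres and missing cells. The intact counts may still prove low and flat, but they would then support that reading for cells visible beneath the dorsal wall at 24 hours.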